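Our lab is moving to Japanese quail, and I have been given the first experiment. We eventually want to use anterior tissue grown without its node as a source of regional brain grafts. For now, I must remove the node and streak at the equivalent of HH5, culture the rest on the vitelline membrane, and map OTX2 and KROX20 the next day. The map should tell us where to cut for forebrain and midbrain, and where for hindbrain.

A stain shows where cells ended up, which may be far from where they acquired their identity. In chick, removing the midline frees the two halves of the neural plate to fold separately. Given an open slot and loose surroundings, they advance, collide and protrude backwards, often leaving OTX2 behind KROX20. If quail behaves similarly, a graft taken from the rear could be forebrain. I therefore need to keep the halves joined, and these are my steps.

1. I will mount the embryos in filter-paper (EC) culture and record their stages.
2. I will cut just ahead of the node and any emerging axial mesendoderm, back along both sides of the streak beyond the prospective neural plate, then diagonally outwards and backwards through the area opaca.
3. I will lift out the excised tissue and clear yolk and saline from the explant and membrane.
4. Using an eyelash knife, I will slide the sides together until they touch along the midline.
5. Using a soldering iron near 250°C, I will burn small membrane spots all the way around, close to the tissue. A distant or incomplete barrier would let the extraembryonic tissue expand.
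6. I will confirm contact, record the orientation and incubate for about 24 hours.
7. I will stain for CHORDIN alongside both brain markers, analysing positives separately because node tissue can persist or regenerate.

Steps 4 and 5 matter most, and I must do both. Success means a healed seam with OTX2 anterior to KROX20.

Even in chick, the support is illustrative, and I cannot assume that it transfers. I will pilot burn distances that maintain contact without scorching, and film explants to trace any reversal. Tightly confined intact quail embryos should develop normal order, while stage-matched explants retaining the node will show what it contributes. Finally, our grafts will probably lack ventral markers, since closure does not replace axial mesendoderm.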